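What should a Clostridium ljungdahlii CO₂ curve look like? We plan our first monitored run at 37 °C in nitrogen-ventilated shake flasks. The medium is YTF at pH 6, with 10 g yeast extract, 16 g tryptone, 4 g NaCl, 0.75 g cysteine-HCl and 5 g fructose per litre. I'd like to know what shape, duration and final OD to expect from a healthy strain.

Best answer: Your recipe is generous in bulk, but has no deliberate source of trace nutrients. An ample diet can still be incomplete, and its effects then pass for poor health or stress. Mouse pups weaned early onto recovery gel appear stressed by maternal separation, yet stay near normal on moistened chow, possibly because the gel undernourishes them.

Here the incomplete diet is the extracts, and the tempting explanation will be falling pH. Even a healthy strain will look sluggish. Expect the CO₂ rate to rise, then stay flat or sag for many hours while fructose remains. The sugar will be gone in about two days, at an OD around 1.2.

That plateau is iron limitation, which is normal for this species in standard YTF. Doubling the yeast extract and tryptone only postpones it. Add 20 µM iron(II), which is 5.6 mg/L of the sulfate heptahydrate, and run an unsupplemented flask from the same preculture to check your ingredient lots. With iron, you should see the rate climb until the fructose is exhausted and then fall abruptly, finishing near OD 2 in about a day.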